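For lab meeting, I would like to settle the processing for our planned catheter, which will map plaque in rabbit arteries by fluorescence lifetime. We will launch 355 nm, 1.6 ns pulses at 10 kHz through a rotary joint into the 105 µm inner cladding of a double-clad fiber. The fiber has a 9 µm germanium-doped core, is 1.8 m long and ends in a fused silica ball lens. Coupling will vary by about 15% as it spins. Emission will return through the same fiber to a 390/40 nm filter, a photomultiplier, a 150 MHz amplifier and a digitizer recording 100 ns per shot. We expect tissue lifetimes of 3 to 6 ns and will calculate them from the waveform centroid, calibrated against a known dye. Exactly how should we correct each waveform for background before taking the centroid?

My first thought is to subtract a tissue-free waveform, but with coupling varying by 15%, a fixed blank would leave a residue that mimics angular changes in lifetime. I need to scale it per shot. The fiber round trip is about 2 × 1.8 m × 1.5 ÷ 0.3 m/ns = 18 ns, so prompt background from the proximal fiber arrives before any tissue light and can provide that scale.

Would all the background scale together? Reflected excitation and the main silica Raman band fall below the filter's passband, and any leakage should follow the current pulse. The germanium-doped core is different. Cladding light crosses it, and 355 nm can excite germanium oxygen-deficient centers, which emit near 400 nm with a lifetime around 100 µs. That passes the filter, and pulses are only 1 ÷ 10 kHz = 100 µs apart.

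I therefore suspect a glow that carries over between shots and looks flat across 100 ns. It would depend on earlier pulses, so one scaled blank could not reliably remove both components. Any remaining offset would pull the centroid toward the window's middle, making dim tissue resemble a different lifetime, and a bright calibration dye could hide this. AC coupling might remove the offset, but measuring it before each pulse works either way.

I would record about 20 ns before the earliest fiber signal and subtract that shot's own baseline mean. Next, I would fit the amplitude of an averaged, likewise baseline-corrected saline blank to the early, tissue-free segment and subtract it. Finally, I would take the centroid over about 30 ns around the tissue return, treating the dye identically and allowing for tail truncation.

I am confident in this order, though unsure of the glow's size. Its shot noise survives subtraction, so my one check would be that dye diluted to tissue brightness gives a stable, correct lifetime while the catheter spins.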